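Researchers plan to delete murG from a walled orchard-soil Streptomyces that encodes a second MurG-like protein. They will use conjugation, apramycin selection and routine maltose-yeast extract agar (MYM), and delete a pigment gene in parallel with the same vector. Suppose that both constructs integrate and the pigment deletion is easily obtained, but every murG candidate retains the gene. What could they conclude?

Model answer: Failed delivery is excluded, because both constructs would have integrated.

The inference would still rest on absent mutants under a single recovery condition. Failure to isolate a wall mutant on a medium needn't mean that it cannot grow there, as establishment and continued growth can have different requirements. The pigment control doesn't test this. Calling murG essential, even just on MYM, could therefore overstate its importance.

They could conclude only that this selection didn't recover it. In Kitasatospora viridifaciens, murG deletions elude selection on MYM, but grow normally there after isolation on high-sucrose LPMA. As this is one unexplained case, it gives grounds for a check in Streptomyces.

They should repeat selection on both media, keeping the LPMA series on 20% sucrose through the second crossover, and confirm complete loss by sensitive PCR. Any confirmed mutants should then go promptly onto MYM, where hyphal growth would show that walled cells can live without murG.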